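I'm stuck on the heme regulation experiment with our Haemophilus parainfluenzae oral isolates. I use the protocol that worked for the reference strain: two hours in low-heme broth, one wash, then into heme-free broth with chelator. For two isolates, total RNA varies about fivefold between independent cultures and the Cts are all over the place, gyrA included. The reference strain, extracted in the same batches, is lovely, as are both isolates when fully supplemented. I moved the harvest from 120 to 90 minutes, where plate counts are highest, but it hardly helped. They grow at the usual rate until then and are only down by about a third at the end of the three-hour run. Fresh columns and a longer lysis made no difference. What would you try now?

I would raise the heme in the two-hour seed culture first. Underfed cells probably exhaust their reserves before plate counts show it, so RNA can already be erratic at peak counts. Even your modest late decline casts doubt on the earlier samples, and your good controls largely clear the extraction.

Compare your current seed with 2 µg/ml heme and full supplementation. That dose is a starting point for sensitive H. influenzae and may not transfer to your isolates. Count every 30 minutes for three hours, and sample independent cultures at 60, 90 and 120 minutes straight into two volumes of RNAprotect. Choose the lowest dose giving sustained viability, reproducible yield per OD, intact RNA and target induction, with gyrA steady at equal RNA input.

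The chelator also deserves suspicion because H. parainfluenzae normally makes its own heme, so you may mainly be imposing iron starvation. Try your usual concentration, a quarter of that, and none, alongside a washed, supplemented control. Include an iron add-back, and confirm that the heme-free broth contains the same NAD supplement. Run a porphyrin test too, since a negative result would suggest a misidentified, heme-requiring species such as H. haemolyticus.

If richer seeding fails, sample at 20 and 40 minutes. If even those are poor, skip the wash and add a low dose of chelator directly to growing cultures, or compare steady growth with and without heme. Treat the reference strain identically, including seed heme, so the comparison holds.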